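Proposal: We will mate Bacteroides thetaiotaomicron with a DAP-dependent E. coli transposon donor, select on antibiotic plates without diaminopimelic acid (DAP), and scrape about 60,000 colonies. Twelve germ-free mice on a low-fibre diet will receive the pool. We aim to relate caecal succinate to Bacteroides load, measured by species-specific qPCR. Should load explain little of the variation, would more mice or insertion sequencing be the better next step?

Review: Both options assume that an organism used to build the inoculum has vanished from it. When removal rests on one barrier, a few cells may get through, and an empty habitat can turn those few into a large population. An assay aimed at the intended species will never register them.

Your donor usually resists the transposon's antibiotic, so only DAP starvation holds it back. It can survive that selection and appear in mice, perhaps through residual DAP, cross-feeding or loss of its dependence. How often is unknown. Since E. coli both makes and consumes succinate, it could shift your readings either way, and you might blame the scatter on Bacteroides mutants.

I would look for the donor before trying either option. Plate the outgrown inoculum aerobically, with and without DAP, so that Bacteroides cannot grow. Whatever the plates show, run shotgun profiling on the caecal DNA alongside germ-free samples, extraction blanks and a donor-spiked control. If the donor is confirmed, report both loads, and repeat the key measurement with a verified donor-free library before assigning the succinate to Bacteroides.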